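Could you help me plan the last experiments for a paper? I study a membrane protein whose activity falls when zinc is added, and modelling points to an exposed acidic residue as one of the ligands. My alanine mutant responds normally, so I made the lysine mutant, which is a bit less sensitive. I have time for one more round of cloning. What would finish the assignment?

Spend that round mainly on other residues. Your normal alanine response puts the predicted contact in doubt, although a site can sometimes manage with one ligand fewer. Lysine's charge can influence inhibition from a distance. Adding a small cysteine effect wouldn't settle things either, since cysteine can introduce a new contact.

First, assume the model could have misplaced this region. List other plausible ligands in each conformation and replace each with alanine.

Second, take the constructs that are active and reach the surface, and titrate zinc from below micromolar up to millimolar. Run wild type too, plus a mutant lacking an essential ligand to define background inhibition. Compare the high-affinity IC50 and the fraction inhibited through that site.

Third, find or pursue a structure containing zinc. Labs have had inconsistent results with such mutants, so test my reading by measuring how far each candidate lies from the metal and comparing that with its curves.

Meanwhile, write that inhibition does not require this side chain and that its proposed contact is questionable.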